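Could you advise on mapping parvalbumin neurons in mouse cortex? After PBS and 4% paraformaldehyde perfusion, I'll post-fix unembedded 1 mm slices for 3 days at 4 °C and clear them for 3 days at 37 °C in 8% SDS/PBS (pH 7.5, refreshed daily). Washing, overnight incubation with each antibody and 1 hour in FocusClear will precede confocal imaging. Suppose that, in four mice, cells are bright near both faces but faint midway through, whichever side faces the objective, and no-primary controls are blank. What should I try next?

Your signal reports where fluorescent secondary antibody has bound, weighted by how well light gets in and out. Scattering or refractive mismatch could dim deep cells, but either would make the far face the dimmest part of the stack. You see both faces bright and the middle faint in either orientation, so optics cannot be the main cause. The blank no-primary controls also argue against autofluorescence or secondary antibody sticking to the surfaces. A real shortage of parvalbumin cells would hardly follow the cut faces in four mice.

Could the centre have lost its antigen or remained poorly cleared? SDS extraction should remove protein most readily near the faces, giving the opposite pattern, and three days of fixation should be fairly uniform across 1 mm. Residual central lipid could slow antibody entry, but it is probably secondary if the slices look evenly transparent.

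That leaves antibody penetration. Each IgG must travel 500 µm to reach the middle. With a rough effective diffusion coefficient of 1–5 µm² per second, its typical overnight travel is only about 300–750 µm, even before binding. Abundant parvalbumin then captures antibody on the way in, slowing the front considerably. Bright faces and a faint core are just what that would produce.

I would next extend both the primary and secondary incubations to about three to five days each, with gentle shaking at room temperature or 37 °C. Use a generous volume containing about 0.2% Triton X-100 and a preservative, replenish the antibody partway through, and wash out the SDS thoroughly beforehand. Run an adjacent slice on the overnight schedule and compare centre-to-face cell brightness, which should become much more even. If a dim core persists, try more primary antibody with a Fab secondary, or use 500 µm slices. Hold off on density mapping until counts no longer dip in the middle.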